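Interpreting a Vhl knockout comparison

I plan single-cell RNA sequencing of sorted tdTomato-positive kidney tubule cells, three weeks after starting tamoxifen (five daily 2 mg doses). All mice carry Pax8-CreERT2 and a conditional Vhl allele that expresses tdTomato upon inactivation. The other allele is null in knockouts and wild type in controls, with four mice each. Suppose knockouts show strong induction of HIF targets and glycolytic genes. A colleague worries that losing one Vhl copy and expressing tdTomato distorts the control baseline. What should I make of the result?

I'll begin with what the sorted cells actually are. In knockouts, recombination removes the only working Vhl copy, while in controls it leaves one. Both groups carry Cre, receive tamoxifen and express tdTomato from one recombined allele. So I am comparing zero copies with one, with the labelling matched.

Could tdTomato produce the difference? It might have some effect on expression, but that effect is present on both sides. It would have to act very differently in the two genotypes, and specifically on HIF targets, to explain this result. I see no good reason to expect that.

Losing one copy deserves more thought, because the controls are not strictly wild type. However, one Vhl copy generally supplies enough protein to keep HIF-alpha degraded in oxygenated cells, which fits the need for a second hit in VHL disease. Even if the controls had slight HIF activation, it would raise the baseline and shrink the measured induction. To manufacture the result, heterozygosity would have to push HIF targets far below normal, the opposite of what reduced VHL should do.

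I also wonder about the inherited null allele, which leaves the surrounding tissues heterozygous in knockout mice. The same reasoning applies, since those cells retain a working copy. Any effect on their neighbours should be small beside complete VHL loss within the sorted cells, and three weeks is ample time for existing VHL protein to disappear and HIF targets to rise.

I would therefore take the strong induction of HIF targets and glycolytic genes as a real consequence of losing both Vhl copies. The tagged heterozygous cells are a well-matched control, and any baseline shift would most likely make the effect a slight underestimate. I would describe the comparison as null versus heterozygous, and add a Vhl-intact reporter group only if subtle effects of losing one copy became a question in their own right.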